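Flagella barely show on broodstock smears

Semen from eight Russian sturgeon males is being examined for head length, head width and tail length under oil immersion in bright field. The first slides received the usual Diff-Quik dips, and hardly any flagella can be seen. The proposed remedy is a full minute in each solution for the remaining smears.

Switch to Spermac. Even fixed heads of this species swell in Diff-Quik, and a full minute inflates them markedly while tails stay faint. Cutting the time sacrifices the tails, and eosin alone does no better.

Fix unstained smears for 5 minutes in the Spermac fixative and air-dry for 15 minutes at 37 °C. Apply A, B and C for 1 minute each, rinsing with tap water every time. Once dry, photograph at 1000×. Because the evidence is modest, confirm on the first slides that heads are slender and tails show to their ends.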